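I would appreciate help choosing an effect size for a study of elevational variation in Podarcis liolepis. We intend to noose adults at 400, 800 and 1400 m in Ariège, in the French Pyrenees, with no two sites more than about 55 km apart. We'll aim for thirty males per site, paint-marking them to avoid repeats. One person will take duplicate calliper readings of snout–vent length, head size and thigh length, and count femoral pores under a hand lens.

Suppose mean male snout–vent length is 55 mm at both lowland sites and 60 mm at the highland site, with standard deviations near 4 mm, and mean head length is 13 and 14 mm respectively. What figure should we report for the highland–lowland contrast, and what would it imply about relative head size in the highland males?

Let's start with body length. The lowland means agree, so we can pool them and compare sixty males at 55 mm with thirty at 60 mm. The difference is 5 mm, or about 9%, and dividing by the 4 mm standard deviation gives 1.25. The standard error of the difference is about 0.9 mm.

Now we ask whether the extra millimetre of head is more than a bigger body would bring. Scaling 13 mm by 60/55 predicts 14.2 mm, against the observed 14. Head length is therefore 23.6% of body length in the lowlands and 23.3% in the highlands. Could non-proportional growth overturn that comparison? With illustrative scaling exponents of 0.8 to 1.2, we predict roughly 13.9 to 14.4 mm. We would need an implausibly shallow exponent, around 0.4, to leave even half a millimetre of highland excess. Regressing log head length on log body length and site will refine this.

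We also have only one highland population. Nearby sites can differ in age structure or habitat, which limits attributing the contrast to elevation, although it does not alter the measured difference.

We should report that males at the highland site are 5 mm longer (95% interval roughly 3.2 to 6.8 mm), with Cohen's d about 1.25 (roughly 0.8 to 1.7). Their heads are about 8% longer in absolute terms, but essentially in proportion to their bodies, with no indication of relative enlargement.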